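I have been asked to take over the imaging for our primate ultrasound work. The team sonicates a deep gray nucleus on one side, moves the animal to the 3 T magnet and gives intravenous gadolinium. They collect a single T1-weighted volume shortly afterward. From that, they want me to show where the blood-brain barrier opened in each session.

What catches my attention is that the agent will still be circulating during that lone scan. A bright voxel could therefore be either tissue or blood, and the real leakage will probably be weak and scattered.

With MPRAGE, I risk losing enhancing gray matter against its surroundings. My reflex would be FLASH, but evening out the background does only half the job, since I could end up tracing vessels. I need the blood to go dark too. That points to T1-SPACE, the 3D turbo spin echo with variable flip angles, whose echo train dephases moving spins and preserves stationary enhancement.

I'll start from the vendor's T1 preset and enter TR 700 ms, TE roughly 6.4 ms and half-millimeter isotropic resolution. After registering to a pre-contrast MPRAGE, I'll follow the beam and mark foci that the opposite hemisphere lacks. Sluggish veins and choroid plexus may still shine, so I'll look in all three planes.

Support is mostly visual, and not every group sees an advantage. My first sessions will include a gradient echo for comparison, with the order swapped each time.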